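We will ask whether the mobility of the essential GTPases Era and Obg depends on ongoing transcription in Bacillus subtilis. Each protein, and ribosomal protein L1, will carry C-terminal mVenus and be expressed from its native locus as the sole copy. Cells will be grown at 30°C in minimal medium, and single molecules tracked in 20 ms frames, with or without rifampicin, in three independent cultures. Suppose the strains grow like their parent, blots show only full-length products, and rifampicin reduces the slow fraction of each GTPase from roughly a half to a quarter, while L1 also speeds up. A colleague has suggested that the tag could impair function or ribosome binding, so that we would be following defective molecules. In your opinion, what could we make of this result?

I'll follow the protein from its gene to the track. Each cell makes only the tagged GTPase, from its native locus, and cannot grow without that protein's function. If mVenus seriously disabled Era or Obg, there would be no untagged copy to compensate, and I would expect slow growth. The fusion could be clipped, leaving an untagged protein to do the work while free mVenus supplied fast tracks, but the blots show only full-length products. A subtle change in binding affinity remains possible. For your colleague's concern to overturn the result, though, most tracked molecules would have to be defective while still supporting normal growth and responding to rifampicin, which seems unlikely.

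Next, the molecule has to become a track. Some fluorophores never mature or bleach early, and fast molecules blur or leave focus more readily in 20 ms frames. That can inflate the slow fraction, so I would treat a half and a quarter as approximate occupancies. The same selection operates in both conditions, however, and is unlikely to create a twofold difference.

Finally, I ask where the slow molecules go after rifampicin. New rRNA stops appearing, assembly intermediates dwindle, and mRNA decay releases ribosomes from polysomes. The faster L1 fits that picture and shows that the drug worked. The nucleoid also expands and crowding changes, which could speed diffusion generally. This limits which binding partner I can name, but all these routes follow from stopping transcription.

I would conclude that the mobility of both Era and Obg depends on ongoing transcription, with about half of the slow population shifting to faster movement when it stops. Your controls adequately answer the tag objection. The result is consistent with the GTPases engaging assembling ribosomes or other transcription-dependent ribosomal complexes, although tracking alone does not identify those complexes or show direct binding.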